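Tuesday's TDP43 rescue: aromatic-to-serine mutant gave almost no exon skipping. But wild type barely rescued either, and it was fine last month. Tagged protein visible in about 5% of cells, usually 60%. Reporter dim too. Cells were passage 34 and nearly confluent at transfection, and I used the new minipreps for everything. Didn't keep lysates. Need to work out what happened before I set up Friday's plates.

The transfection failed, so Tuesday says nothing about the mutant. I suspect the minipreps first (endotoxin or overestimated DNA), then confluence, then passage.

1. Today I'll check the preps by dye-based quantification and a diagnostic digest, and split the cells, thawing an earlier vial as backup.
2. At 60 to 70% confluence, I'll transfect old and new wild-type DNA side by side, adding one dense well with old DNA, and count positives at 24 hours.
3. If only new DNA fails, I'll make endotoxin-free midipreps. If only the dense well fails, I'll seed lighter. If everything fails, I'll use fresh reagent and younger cells, and test for mycoplasma.

Friday goes ahead only if wild type is back near 60%, and this time I'll freeze lysates. The mutant may still splice poorly, since the tryptophans flanking the helix support skipping, so to test condensation I'll also make a version with only the C-terminal phenylalanines changed to serine.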